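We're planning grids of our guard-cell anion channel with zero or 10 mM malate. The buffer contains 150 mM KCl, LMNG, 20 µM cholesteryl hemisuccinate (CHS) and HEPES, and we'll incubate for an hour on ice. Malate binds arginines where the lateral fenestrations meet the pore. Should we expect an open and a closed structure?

Your recipe keeps a supporting ingredient fixed, and anything crowded around a protein can turn a slight affinity into a large effect. In columns that capture sugar-modified proteins, even the routine salt can make unmodified protein stick, possibly by screening repulsion.

Here the crowding comes from micelles, which concentrate CHS. It can sit in the fenestrations with its succinate on malate's arginines despite your 500-fold nominal excess, probably favouring lipid-plugged pores. You may well get two blocked structures and mistake them for a voltage requirement.

The evidence is limited to one channel, so check directly. Make a batch that never meets CHS, changing nothing else, and image it at both malate concentrations. Classify on the pore and fenestrations without symmetry, looking for an unplugged minority, before investing in bilayers.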